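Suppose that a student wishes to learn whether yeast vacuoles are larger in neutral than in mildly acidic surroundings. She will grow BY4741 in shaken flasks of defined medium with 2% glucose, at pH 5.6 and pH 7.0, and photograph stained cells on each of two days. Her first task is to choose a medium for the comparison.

A growing culture changes its own surroundings. With ammonium sulfate, yeast reaches roughly pH 3.5 in two days. The obvious corrections cost growth, as both unbuffered urea-only medium and 35 mM citrate-phosphate at pH 7 produce long lags. Combining ammonium sulfate and urea, at 2.5 g/L apiece, lets weak buffer suffice, so cells grow normally and pH declines by half a unit at most. The student should therefore use this mixture, filter-sterilized, with 11.6 mM Na₂HPO₄ and 4.2 mM citric acid for pH 5.6, and 16.5 and 1.8 mM for pH 7.0, measuring pH whenever she samples.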